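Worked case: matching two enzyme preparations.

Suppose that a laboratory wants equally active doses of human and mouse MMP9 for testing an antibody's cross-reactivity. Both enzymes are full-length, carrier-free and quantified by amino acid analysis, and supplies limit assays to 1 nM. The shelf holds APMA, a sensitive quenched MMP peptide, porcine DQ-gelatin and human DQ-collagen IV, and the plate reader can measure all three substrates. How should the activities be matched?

Inaccurate protein concentrations often spoil such work, but amino acid analysis of carrier-free stocks removes that concern.

Matching calls for a common yardstick, and here it must serve proteins from two species. A substrate famous for one version of an enzyme may be a poor one for another. Adjusting doses to equalise the signals then compensates for substrate preference, and if one signal is absent, there is nothing to equalise.

Collagen IV would seem the most physiological choice. Yet the human DQ reagent, which human MMP9 digests reliably at 1 nM, reportedly yields no detectable signal with active mouse MMP9. The observation has little published support and no established explanation. Choosing this substrate would probably lead the laboratory to rate its mouse stock as worthless.

The enzymes should not be treated as interchangeable on human collagen IV, so match them on gelatin or peptide. Activate both with APMA overnight at 37°C. For 25 µg/ml DQ-gelatin, read over 30 minutes, begin at 0.25 nM human and 1 nM mouse enzyme. For 20 µM peptide, begin near 0.06 and 0.15 nM respectively. These starting points are not an activity ratio. Dilute each enzyme to find where initial rate is proportional to concentration, choose doses with equal blank-corrected slopes, and test the antibody on that same substrate.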